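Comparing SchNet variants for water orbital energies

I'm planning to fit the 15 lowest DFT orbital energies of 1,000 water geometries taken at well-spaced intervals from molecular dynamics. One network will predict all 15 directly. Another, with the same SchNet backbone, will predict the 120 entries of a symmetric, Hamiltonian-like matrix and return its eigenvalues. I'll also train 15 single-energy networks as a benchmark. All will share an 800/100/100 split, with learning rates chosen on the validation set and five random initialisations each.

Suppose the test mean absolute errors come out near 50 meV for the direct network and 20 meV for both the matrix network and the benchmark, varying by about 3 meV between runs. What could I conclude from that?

Sorted orbital energies can bend sharply where levels approach or cross. A direct network must fit all 15 curves from one shared representation, whereas diagonalisation can generate those bends from smooth matrix entries. Separate networks instead devote their whole capacity to one curve each.

Your 30 meV gap would be ten times the variation between runs. Near-duplicate frames could flatter the errors, but yours are well spaced and every model shares the split. You could conclude that, for these water geometries, the matrix output cuts error by about 60% relative to direct prediction, and lets one network match 15 dedicated ones to within the observed variation.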